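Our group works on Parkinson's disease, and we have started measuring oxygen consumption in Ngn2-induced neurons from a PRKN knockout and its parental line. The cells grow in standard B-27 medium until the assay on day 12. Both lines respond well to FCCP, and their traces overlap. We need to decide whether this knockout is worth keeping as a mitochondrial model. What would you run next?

Keep the line until you have tested it with less antioxidant protection. In presenilin-mutant neurons, antioxidant-rich medium can hide a loss of spare respiratory capacity, and your medium might be doing something similar. Findings differ among laboratories even for presenilin, so PRKN needs its own validation.

When doxycycline ends on day 5, put both genotypes into medium with 2% B-27 minus antioxidants as the main comparison. Maintain a second set with complete B-27, changing nothing else, and refeed every three days.

Measure on days 12 and 20. The presenilin deficit can be visible at the earlier age when miR-9/9* and miR-124 are co-induced, but may need the later one with Ngn2 alone. Your cultures may therefore also have been too young.

Inject oligomycin, titrated FCCP, and then rotenone with antimycin A. Subtract the final rate throughout and compare maximal-to-basal ratios, checking cell counts and maturity alongside. A gap confined to the depleted medium would indicate vulnerability when antioxidant support is reduced. If the parental neurons deteriorate, shorten the withdrawal equally for both lines.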